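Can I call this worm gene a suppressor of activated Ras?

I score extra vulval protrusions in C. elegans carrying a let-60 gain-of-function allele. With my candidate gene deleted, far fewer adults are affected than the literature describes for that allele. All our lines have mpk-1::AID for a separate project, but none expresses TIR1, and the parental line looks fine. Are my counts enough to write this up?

Not yet, because tagged MPK-1 could be doing the suppressing. Even without TIR1, a degron may leave only about a tenth of a protein, though that varies and yours may be unaffected. What remains could support normal development yet blunt excess Ras signaling, so having it in every line is no safeguard.

Blot stage-matched tagged and untagged worms with an antibody recognizing MPK-1 itself. Then score let-60 animals with and without your deletion in both backgrounds. Suppression by the tag alone makes it a suppressor. Your gene earns independent credit if its deletion works in untagged worms.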